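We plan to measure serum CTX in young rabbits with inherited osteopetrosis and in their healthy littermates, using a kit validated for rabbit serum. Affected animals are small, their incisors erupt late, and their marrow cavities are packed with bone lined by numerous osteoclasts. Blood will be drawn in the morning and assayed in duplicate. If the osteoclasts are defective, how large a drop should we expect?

Antibody cross-reactivity would be the usual concern, but your kit is validated for the species. I would look instead at the fact that your groups differ in a second quantity that feeds the readout. Such an imbalance can create a difference or conceal one. Microbiome researchers meet this when scoring antibody coating of gut bacteria: the score can shift with how deeply the coated and uncoated fractions were sequenced, possibly because error filtering treats them unequally.

Your second quantity is the amount of bone bearing osteoclasts. CTX collects collagen fragments from the entire skeleton, so a multitude of weak cells might supply as much as a normal population, or more. You may see no drop at all, and wrongly blame excessive bone formation. In mice, CTX can reach about 2.5 times normal despite barely functional osteoclasts, probably through that enlarged surface. I would suspect the same in rabbits, though I can't give you a figure.

Don't count on dividing by TRAcP 5b to allow for cell number, because a defect that stops resorption may also reduce secretion of that enzyme. Settle the question in culture. With the marrow cavities filled, take spleen precursors from both groups, about six animals each. The mouse conditions, 25 ng/ml M-CSF and 50 ng/ml RANKL, are a starting point to test on healthy rabbit cells. Grow the cells on bone slices and divide resorbed area by the number of multinucleated TRAP-positive cells in parallel wells. If osteoclasts form but clearly resorb less per cell, call them defective, whichever way the serum moves.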